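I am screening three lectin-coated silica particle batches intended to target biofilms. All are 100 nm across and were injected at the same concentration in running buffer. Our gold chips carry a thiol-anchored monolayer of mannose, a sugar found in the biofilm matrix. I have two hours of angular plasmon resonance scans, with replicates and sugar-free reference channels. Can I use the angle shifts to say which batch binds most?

Yes, use the angle shifts. They can mislead when a biofilm on the sensor loosens, lowering the angle and masking incoming particles. In that situation, minimum reflectivity is the better early guide. Your chips carry only an anchored sugar monolayer, so there is no biofilm to produce that competing signal.

Fit each resonance angle, subtract its value before injection, and then subtract the reference channel's shift. Compare the batches at the same contact time. The largest corrected increase indicates the most binding, provided its lead exceeds the variation between replicates.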